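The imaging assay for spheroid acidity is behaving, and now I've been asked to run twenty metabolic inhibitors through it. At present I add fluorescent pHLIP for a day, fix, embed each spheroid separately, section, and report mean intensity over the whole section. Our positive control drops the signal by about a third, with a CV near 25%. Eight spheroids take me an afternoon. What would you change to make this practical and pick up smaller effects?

I'd embed the spheroids as arrays and replace whole-section intensity with a radial profile. The first removes most of the handling, and the second stops the outer layers, whose label is largely nonspecific, from diluting changes in the core.

1. Grow one spheroid per well in round-bottom, low-attachment plates to about 500 µm, keeping diameters within about 10%. Start treatment before adding pHLIP and maintain it during labelling, since accumulated peptide may not report a later change.
2. After fixation, load them into an agarose microwell array holding 50 to 100, with an asymmetric layout for orientation. Let them settle into one plane, seal with agarose, cryoprotect and freeze. Include vehicle, positive, no-peptide and non-inserting K-pHLIP controls in every block.
3. Cut serial 10 µm sections and use each spheroid's widest one, because off-centre cuts miss the acidic interior.
4. Tile-scan at fixed settings, segment on DAPI, subtract background and measure intensity in 20 µm bands from the surface. Exclude necrosis, which can trap peptide. After a day with variant 3, look for a moderate rim of adsorbed peptide, a trough at roughly 50 to 100 µm and a much brighter core. This may vary by line, so locate the zones in your existing control images. Make your endpoint the viable region beyond the trough, where pHLIP rises and K-pHLIP doesn't. If you divide by the rim, keep raw intensities, because a change in adsorption also shifts the ratio.
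5. Screen at one nontoxic dose with eight spheroids per compound, then confirm hits with a dose response in three independent cultures. Record diameter and viability, since simply shrinking a spheroid can lower its acidity.

At your present CV, 80% power needs about nine spheroids per group for a one-third drop and about 45 for a 15% drop. Halving the CV brings the latter to about 12, so reanalyse your old images first to see what you gain.

If sectioning still limits you, pool about ten spheroids per sample, dissociate and use flow cytometry with a viability dye. Co-label with K-pHLIP in another colour and count pHLIP-positive, control-negative cells to exclude the rim. This loses position, and you must check that the label and positive control effect survive dissociation. Medium lactate is a cheap companion readout, but I wouldn't discard compounds on that alone.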